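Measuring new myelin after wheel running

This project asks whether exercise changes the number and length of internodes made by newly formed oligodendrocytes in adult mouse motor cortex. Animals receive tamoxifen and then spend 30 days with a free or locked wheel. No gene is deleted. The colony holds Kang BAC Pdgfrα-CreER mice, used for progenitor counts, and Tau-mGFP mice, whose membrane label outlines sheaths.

1. Obtain Rivers Pdgfrα-CreERT2 for the Tau-mGFP cross, checking provenance because the names are similar. Although specific with Rosa26-YFP, the Kang line can give such widespread GFP with Tau-mGFP that sheaths cannot be assigned to cells. A single tamoxifen dose is unlikely to prevent this.

2. Stain pilot animals for GFP and PDGFRα on days 7 and 30, alongside vehicle-treated and Cre-negative mice. The warning has limited support and no established mechanism, so see separate cells for yourself before expanding the colony.

3. Score PDGFRα-positive green cells as progenitors, PDGFRα-negative ones without internodes as premyelinating, and those with internodes as myelinating. The weaker Rivers driver labels some progenitors too, so GFP alone does not indicate differentiation.

4. Check that runners and controls have similar labeled fractions of progenitors before measuring internodes, since unequal sampling could mimic an exercise effect.

5. Verify oligodendrocyte production in Kang mice without Tau-mGFP, for a count independent of the reporter. Supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, confirm that nearly all progenitors incorporate it, and compare EdU-positive, CC1-positive cell densities.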